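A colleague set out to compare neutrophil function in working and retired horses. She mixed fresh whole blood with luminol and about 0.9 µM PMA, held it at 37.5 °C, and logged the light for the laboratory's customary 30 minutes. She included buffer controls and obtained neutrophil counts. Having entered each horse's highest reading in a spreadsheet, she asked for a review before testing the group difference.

The recordings probably ended too soon to answer her question. Thirty minutes covers the 10–15 minute peak of several other mammals, but equine blood treated this way takes about 50–60 minutes to reach its maximum. She should plot each trace and locate its highest point. If that lies at or near the end, her spreadsheet shows only how far the signal had climbed when she stopped. A low value could belong to either a weak responder or a late one, and no statistical adjustment can supply the missing peak.

The remedy is to repeat the work on fresh blood, taking a reading every 5 minutes through at least minute 90. Because the expected timing has little evidence behind it and may depend on assay conditions, she should first watch a few samples until they clearly decline, and prolong the schedule if necessary.

Her controls and counts should be repeated too. She should divide the new readings by neutrophil count and compare entire curves in a mixed model with horse-level random intercepts and autoregressive errors. Peak and area can follow as secondary, largely overlapping summaries.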